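When an experimental treatment weakens a reporter, whatever is being reported seems to decline.

Consider a luciferase sensor that lights up when cells make a polymer in response to DNA damage. A large dose of peroxide induces that polymer yet suppresses the light, possibly by oxidation, so a functioning sensor appears broken.

Similarly, bacterial promoter activity is often followed through the enzyme β-galactosidase. Oxidants probably damage the enzyme or slow its synthesis, each to a different extent, so a strong inducer can rank below a mild one. Neither assay keeps a constant signal per unit of response.

**Exercise**

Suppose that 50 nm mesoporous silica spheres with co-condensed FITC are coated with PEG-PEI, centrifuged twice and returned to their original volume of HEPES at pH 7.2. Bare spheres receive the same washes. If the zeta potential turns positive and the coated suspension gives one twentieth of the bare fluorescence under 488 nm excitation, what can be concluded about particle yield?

**Solution**

The treatment changes the label's surroundings, so less light could mean either less material or less emission from it. The polymer corresponds to the oxidants, fluorescein to the enzymes, and yield to the cellular response, although the chemistry differs. Reporting a 5% yield could condemn a preparation that lost nothing.

Yield is undetermined. A cationic surface might be expected to brighten fluorescein, but PEG-PEI makes these particles around 5 to 20 times dimmer. That range is provisional, as is the explanation that PEI traps protons.

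Measure relative brightness at equal, independently determined silica concentration, and save the washes to check for dye loss. Repeat after overnight dissolution in 1 M NaOH. Recovery towards a ratio of one would implicate the dye's environment, while a remaining gap would suggest lost dye. Then calculate yield from digested samples, using digested standards of known silica content for each formulation.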